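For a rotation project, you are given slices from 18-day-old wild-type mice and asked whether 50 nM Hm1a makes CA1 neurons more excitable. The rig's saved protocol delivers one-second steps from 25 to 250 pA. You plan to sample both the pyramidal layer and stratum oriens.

**Why add to the saved protocol?** Firing rates during long steps can miss the drug, probably because somatic current bypasses dendritic amplification.

**What should you add?** Without synaptic blockers, adjust Schaffer collateral stimulation until about five of ten shocks at 1 Hz evoke spikes. Apply Hm1a, leave the intensity untouched, and measure spike probability again. Near threshold, a small boost turns failures into spikes.

**Which cells should respond?** Expect higher probability in pyramidal cells as well as oriens interneurons, even though inhibition is still working.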